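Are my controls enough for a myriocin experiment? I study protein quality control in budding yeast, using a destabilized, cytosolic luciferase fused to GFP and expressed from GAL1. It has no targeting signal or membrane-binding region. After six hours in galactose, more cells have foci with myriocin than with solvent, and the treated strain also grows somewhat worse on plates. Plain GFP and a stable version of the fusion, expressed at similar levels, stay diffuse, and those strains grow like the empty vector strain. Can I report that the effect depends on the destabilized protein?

Yes, those controls suit your claim.

The time to ask for more is when the overexpressed protein travels to the plasma membrane, as α-synuclein does. Blocking sphingolipid synthesis disturbs the handling of such proteins generally. Even harmless GFP with a membrane anchor can collect in puncta and slow growth, while soluble GFP looks normal. A claim of specificity then needs an inert control sent to the same membrane.

Your reporter is cytosolic and has nothing to take it to a membrane, so it puts little load on membrane trafficking. Your soluble controls already share its compartment, and the stable fusion isolates the property you care about. An anchored GFP strain would add nothing to that comparison.

Go ahead with the usual analysis. Count cells with foci in independent transformants, with the sample labels hidden. Score growth separately, dividing growth with myriocin by growth with solvent for each construct. If the differences hold, report that myriocin increases foci and impairs growth in cells expressing the destabilized reporter, relative to its stable counterpart.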